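An immunologist would naturally assume that a cell bearing CD3 is a T cell. Yet I read that natural killer cells acquire this surface protein by touching activated T cells. Excluding everything with CD3 then throws away real killer cells because of the company they have kept.

Brain tracing has a related trap. Tracer injected into the cerebellar nuclei can reach neighbouring neurons, probably along a fibre tract, and their connections get drawn on the cerebellar map. In both cases, the label is real but its bearer is misidentified.

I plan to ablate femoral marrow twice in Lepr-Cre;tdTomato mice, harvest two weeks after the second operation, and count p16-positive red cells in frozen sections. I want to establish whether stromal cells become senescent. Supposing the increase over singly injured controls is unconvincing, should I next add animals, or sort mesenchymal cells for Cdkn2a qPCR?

Both options leave me trusting that red means stromal, much as CD3 supposedly means T cell. But red records ancestry. Repeated injury drives stroma to become fat, and those adipocytes, like the accidentally traced neurons, would contribute their properties to the wrong population. In this model they carry most of the p16 and SA-β-gal, so even a convincing increase would overstate stromal senescence. A smaller injection can limit tracer leakage, but careful technique won't stop inheritance.

The qPCR can't identify my stained cells either, since the sorted fraction is mixed and loses most mature adipocytes.

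So I'll return to the sections, co-stain p16 with perilipin and LepR antibodies, and use z-stacks to decide who owns each flattened nucleus. For every mouse, I'll count total and positive cells per area, separating adipocytes from perilipin-negative, LepR-positive stroma. More adipocytes at an unchanged positive rate would mean a change in composition. My stromal claim needs at least a higher rate within stroma itself.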